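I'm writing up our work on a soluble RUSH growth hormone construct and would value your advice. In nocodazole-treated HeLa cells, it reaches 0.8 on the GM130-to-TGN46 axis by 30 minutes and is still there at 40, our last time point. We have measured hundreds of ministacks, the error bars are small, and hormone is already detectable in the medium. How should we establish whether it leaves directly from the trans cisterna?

Your priority is later time points. Biotin cannot effectively be switched off, so hormone is probably still entering the stacks at 40 minutes. You are measuring Σfᵢxᵢ, the sum of each pool's share multiplied by its position. One-fifth at the cis face and four-fifths in the trans-Golgi network (TGN) would produce your 0.8. Neither small error bars nor ongoing secretion excludes that.

1. Repeat the chase out to 60 minutes or beyond. Stop once the ER is drained, while you can still measure the Golgi. Cycloheximide helps, but it won't remove hormone already made.

2. Stain for galactosyltransferase along with your two markers. See whether hormone lines up with this trans marker and later moves past it. Check single stacks for wide profiles, which hint at a mixture.

3. Fix a 35-minute sample for immunogold electron microscopy. Use GM130 for orientation, and score the tubules and vesicles beyond the last cisterna as TGN, since TGN46 may miss parts of it. Tabulate percentage gold per cisterna and TGN from more than 15 stacks, looking for separate cis and TGN peaks. This matters particularly for you, because the evidence for late TGN46 overlap concerns membrane-anchored cargo.

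4. Insert a furin site between hormone and tag so that cleavage clearly shifts the band, then blot cells and medium through the chase. Largely uncut cellular hormone with only cut hormone outside favours a TGN route. Uncut hormone outside could mean bypass, inefficient processing or broken cells. Furin is mainly in the TGN but also works in later compartments, so don't rely on this alone.

If the three kinds of evidence converge, report TGN passage. For now, write that hormone progresses from cis to trans, with TGN passage likely but untested. Naming the exact budding site would require correlative light and electron microscopy. Not every lab finds the same behaviour, so let these checks decide for your construct.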